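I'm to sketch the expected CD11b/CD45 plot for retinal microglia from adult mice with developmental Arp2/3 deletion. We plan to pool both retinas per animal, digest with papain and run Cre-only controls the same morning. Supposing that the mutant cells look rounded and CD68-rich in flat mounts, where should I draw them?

These axes both identify the cells and respond to their condition. Disturbed cells can lose identity markers and seem absent, as inner ear hair cells do when high-dose cisplatin fades their marker but leaves them in place. If CD11b fades here, I could mistake dim microglia for lost ones.

In brain, on one model's evidence, this deletion can leave reactive microglia CD45-low and split them into CD11b-high and markedly CD11b-low groups. The cause is unknown, and for retina it is only my suspicion. I'll pencil in two clouds, with no CD45 rise. To test that, I'll inspect the full CD11b range against a fluorescence-minus-one control, and score CD11b in flat mounts among IBA1-positive cells, first validating IBA1 against PU.1.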